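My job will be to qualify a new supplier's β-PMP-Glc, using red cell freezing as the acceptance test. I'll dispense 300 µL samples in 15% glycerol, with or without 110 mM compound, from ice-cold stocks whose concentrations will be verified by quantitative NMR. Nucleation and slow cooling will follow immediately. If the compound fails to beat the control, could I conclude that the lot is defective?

Water in the powder could throw off the dose, but quantitative NMR covers that.

The test does, however, send cells into freezing as soon as they meet the material. A functional assay measures handling as well as quality, and some protectants become damaging without a suitable period of contact, for reasons not yet understood. With my cold stocks and immediate start, a perfect lot should fail, and I'd reject a good supplier.

Sound β-PMP-Glc at 110 mM leaves red cells 10–20 points behind glycerol alone when preincubation is cold or absent. It needs 5–10 minutes at room temperature to help. I'll therefore let everything reach room temperature and give each tube a timed ten minutes, alongside glycerol controls and a trusted lot. Retesting at half strength to dilute a supposed impurity would mislead me, because 55 mM can itself fall below control. I'll question the new lot only if it fails after the warm incubation while the trusted one succeeds.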